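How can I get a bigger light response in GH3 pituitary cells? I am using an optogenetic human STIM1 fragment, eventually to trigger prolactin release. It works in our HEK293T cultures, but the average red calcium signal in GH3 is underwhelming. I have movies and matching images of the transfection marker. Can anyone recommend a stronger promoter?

Most people would reach for a stronger promoter or more plasmid, but either could make this worse. The fragment must open whatever Orai your cells already have. In a β-cell line, abundant actuator can give weaker signals than sparse actuator, even though HEK293T responds almost without exception. This is not a general rule for excitable cells, so find out what GH3 does.

Break your average into single cells, retaining the barely labeled and the nonresponding. Using prestimulus fluorescence as F0, work out (F − F0)/F0 at a common time near 100 seconds. Make a scatterplot against marker brightness and test it two-sided. Also see whether bright cells start with higher F0, which would deflate their values.

If the scatter runs downhill, spend your cloning effort on adding human Orai1 to the same transcript. Fly Orai will not substitute with your human fragment. The right partner should rescue bright cells and make expression level mostly unimportant, which you can verify by repeating the plot. Meanwhile, try less plasmid.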